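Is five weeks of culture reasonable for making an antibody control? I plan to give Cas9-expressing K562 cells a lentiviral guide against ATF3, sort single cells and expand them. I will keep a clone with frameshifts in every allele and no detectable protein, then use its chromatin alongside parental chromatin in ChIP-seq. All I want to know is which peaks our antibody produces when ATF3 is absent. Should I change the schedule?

Your schedule is fine. The time to worry about a long wait is when you are looking for a factor's target genes in a dividing pool of Cas9 cells given lentiviral guides. There, expression changes can be obvious on days 3–5 and gone from day 7, as happens with Gata3 in mouse Hoxb8-FL progenitors. Labs differ in what they see, so people doing that experiment should start at day 4 and check any later harvest against it.

You will be using a verified null clone as a ChIP control. Its job is to supply chromatin that lacks the protein, and it will do that even if its expression profile settles back toward the parental one. You also need those weeks to get from a single cell to enough material. A day 4 pool would probably still contain cells making ATF3, which would put real binding into your negative control.

Expand the clone for the full five weeks, verify the alleles and protein as planned, and process it alongside the parental cells.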